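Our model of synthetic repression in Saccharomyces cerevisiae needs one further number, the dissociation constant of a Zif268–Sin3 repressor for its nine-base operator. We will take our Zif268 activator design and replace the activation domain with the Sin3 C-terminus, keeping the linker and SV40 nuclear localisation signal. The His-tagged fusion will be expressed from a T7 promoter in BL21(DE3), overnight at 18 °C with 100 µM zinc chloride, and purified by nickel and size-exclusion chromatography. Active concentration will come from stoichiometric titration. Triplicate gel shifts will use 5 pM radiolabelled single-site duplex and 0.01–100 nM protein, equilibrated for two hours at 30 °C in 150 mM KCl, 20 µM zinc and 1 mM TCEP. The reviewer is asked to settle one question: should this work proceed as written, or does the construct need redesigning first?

The first place the protein could be lost is in the bacteria. A large yeast Sin3 fragment may aggregate or be clipped, but induction at 18 °C is the usual remedy, and nothing stated predicts failure. Truncated products retaining both the tag and the zinc fingers would be more troublesome, since they could pass through the nickel step and bind the operator. Size exclusion should remove substantially shorter species, however, and survivors would generally give a separate, faster complex on the gel.

During purification, the fingers could lose zinc or oxidise. Zinc is supplied during growth, the binding buffer contains zinc and TCEP, and stoichiometric titration counts only molecules that bind DNA. A partly inactive preparation would therefore cost yield without inflating the dissociation constant.

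In the binding reaction, protein could be diverted to other partners or sites. Sin3 represses by recruiting proteins such as Rpd3, which are absent here, and it is not itself a sequence-specific DNA binder. The basic SV40 signal could add some nonspecific affinity, but 150 mM KCl weakens such contacts and the duplex is a single-site probe. The signal also belongs to the repressor being modelled, so removing it would make the measurement less relevant. Whether this Sin3 fragment represses well in yeast is a separate matter from its operator affinity.

The probe could distort the curve by depleting free protein. Typical Zif268 constants range from tens of picomolar to a few nanomolar, depending on conditions, so 5 pM probe is low enough and 0.01–100 nM protein should cover the transition. Assuming a typical association rate of at least 10⁷ per molar per second, even a 50 pM complex would equilibrate with a half-time of about 23 minutes or less, making two hours adequate. Finally, complexes could dissociate during electrophoresis, but tight zinc finger complexes generally survive native gels well, and nothing here suggests an exception.

None of these possibilities points to a fault in the construct. With high confidence in the design, and only the ordinary uncertainty about expression yield, the work should proceed as written.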